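Someone rearing fly larvae would assume that boxes sharing a room and a harvest temperature had been equally warm throughout. Yet moist feeds generate heat at different times, so one diet can overheat midway and match the others by the end.

I also read about staining monkey blood cells for interferon. Protein released before secretion is blocked goes uncounted, so a species with a short burst can appear silent if the block comes late. In both cases, the difference or signal is gone before anyone records it.

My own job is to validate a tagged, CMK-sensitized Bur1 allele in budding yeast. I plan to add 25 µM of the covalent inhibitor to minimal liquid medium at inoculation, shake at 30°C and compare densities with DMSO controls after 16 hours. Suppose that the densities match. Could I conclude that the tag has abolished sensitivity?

I would be inferring a whole history from its last point, when an early setback could have been made up. My densities are the harvest temperatures, and a short inhibition is the missed interferon burst. CMK's effect in liquid can recede within roughly one cell cycle, probably because Bur1 is replenished while free drug falls. So no, I might be rebuilding a working strain.

Earlier sampling serves those other fields, but my growth test needs lasting inhibition, which agar can provide for days. I'll spot threefold dilutions of the strain and parent on 10 µM CMK and on 0.1% DMSO, then compare each with its own control after two to three days. Published experience is mixed, so I'll also check for fading by blotting Rpb1 linker phosphorylation at zero, 15, 60 and 90 minutes after 20 µM CMK.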